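The enzyme RNase H is used to count R-loops, structures in which RNA pairs with one strand of DNA. Whatever it removes from a gel is scored. But some R-loops containing a four-stranded fold survive digestion, probably because the fold is so stable, and go uncounted.

A PCR test for papillomavirus insertion into human DNA has a similar gap. It watches for the loss of one short stretch of viral sequence, so a virus that broke elsewhere passes as uninserted. Both tests recognise one version of their target and report other versions as nothing.

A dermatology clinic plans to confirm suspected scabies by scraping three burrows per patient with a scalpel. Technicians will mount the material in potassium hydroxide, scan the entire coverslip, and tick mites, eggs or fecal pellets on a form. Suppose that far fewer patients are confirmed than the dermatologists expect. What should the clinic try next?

Here too, a short list of appearances stands for all the evidence, and anything off the list will pull the total down. The form is as selective as the enzyme or the PCR target. What escapes it is the mite cut apart by the scalpel and the shell broken by hatching. Extra scrapings might help, but they would be read with the same blind spot.

Scabies slides often carry fragments without any intact mite or egg. Up to a third of positives could be lost this way, although that estimate rests on one centre. Unlike the molecular tests, this one needs no new reagent, so change the reading first. Add a box for mite fragments, meaning detached mouthparts, legs or body pieces, and another for eggshell fragments, meaning split shells, halves, slivers or scraps. Train with reference images, scan at 100×, and get a second opinion on slivers and scraps. Then report positivity with and without the new boxes.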